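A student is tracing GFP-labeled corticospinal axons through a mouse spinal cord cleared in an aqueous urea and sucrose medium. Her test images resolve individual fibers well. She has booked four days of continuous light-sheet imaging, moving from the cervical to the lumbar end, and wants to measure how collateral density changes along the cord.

**Why is gentle illumination insufficient here?**
GFP fades at room temperature as well as under light. Lumbar collaterals, imaged last, could drop below detection and appear scarce.

**What should she change?**
She should include 1% (w/w) EDTP (Quadrol, not EDTA) in the matching medium, mounting gel and imaging bath. It brightens GFP and slows fading, but washes out if the bath lacks it.

**How can she tell whether it helps?**
Protection is partial and multiday evidence is thin, so she should first compare signal retention in neighboring slices with and without EDTP over four days.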